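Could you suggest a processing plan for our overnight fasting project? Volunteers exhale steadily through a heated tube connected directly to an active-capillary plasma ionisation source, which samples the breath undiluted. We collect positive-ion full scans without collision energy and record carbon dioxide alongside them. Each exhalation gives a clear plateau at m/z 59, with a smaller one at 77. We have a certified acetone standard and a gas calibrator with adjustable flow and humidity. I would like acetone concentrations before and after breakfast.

These signals arise when the discharge makes reagent ions from the incoming gas and those ions pass protons to the volatiles. Exhaled breath contains several per cent water, so the donors are H₃O⁺ and its hydrates. They protonate acetone gently, giving MH⁺ at 59 and its hydrate at 77.

The picture changes when a closed inlet receives gas with only a few ppm of water. An ion at m/z 29, probably N₂H⁺, can then dominate and release enough energy to fragment small ketones almost completely. In that setting, 59 could be a piece of a larger branched ketone. Your undiluted breath is thousands of times wetter, so ordinary MH⁺ quantitation is appropriate.

1. Fix the source voltage, inlet flow and tube temperature for the whole project. Keep the tube warm enough to prevent condensation.
2. Set the calibrator to match the water content of breath, as you would match any calibration matrix. Allow at least eight minutes for it to settle, and record an acetone-free blank.
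3. Measure at least five acetone levels at that humidity. A range of about 0.2 to 5 ppm is a reasonable start, and you can extend it if needed.
4. Fit the blank-subtracted signal at 59 against concentration, using only the linear region. Treat 77 as a supporting ion.
5. Use the carbon dioxide trace to select the end-tidal part of each exhalation. Average the signal there and subtract the blank.
6. Calculate concentration as (net signal − intercept)/slope, and average three exhalations per time point.
7. Repeat a middle standard between volunteers, and recalibrate if it drifts beyond your preset tolerance.
8. Calculate each person's change after breakfast, and report the mean paired change with its confidence interval.

Propanal shares acetone's mass, but it is normally a very minor contributor in breath. You can mention that in your methods and proceed.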